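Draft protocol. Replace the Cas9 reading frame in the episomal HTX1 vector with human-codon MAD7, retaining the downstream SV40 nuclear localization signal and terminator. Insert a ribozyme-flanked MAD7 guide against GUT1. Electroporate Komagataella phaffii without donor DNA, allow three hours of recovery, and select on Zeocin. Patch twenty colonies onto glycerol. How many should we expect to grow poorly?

Comments. The draft treats the enzyme as an interchangeable insert. Yet a helper sequence validated on one protein carries no guarantee for the next, since only the combination was ever tested.

The helper at issue is SV40. It suits Cas9 in this yeast, but with MAD7 expect zero to three mutants among twenty, which could easily be mistaken for a bad guide. The signal from the host's Set7 protein generally works far better, for unknown reasons. Even then, human-codon versions range from roughly 20% to 90% editing, so the gene and signal must be specified together. Please revise as follows.

1. Copy a human-codon MAD7 sequence validated with Set7 exactly, and forbid vendor reoptimization. If none is available, compare several versions.
2. Omit its stop codon, and add the Set7 signal in frame, followed by a stop. Remove SV40.
3. Transform alongside empty vector and record both yields.
4. Score 40–70 random colonies on glycerol and sequence several poor growers.
5. Use the measured edited fraction to size later screens.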